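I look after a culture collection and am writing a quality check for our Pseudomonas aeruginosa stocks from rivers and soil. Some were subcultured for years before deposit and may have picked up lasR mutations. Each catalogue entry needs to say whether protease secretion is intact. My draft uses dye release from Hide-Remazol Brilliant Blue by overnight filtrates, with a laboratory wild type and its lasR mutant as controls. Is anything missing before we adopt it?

Change the substrate, or you could certify deficient stocks as intact. In some backgrounds, a lasR mutant digests hide about as well as its parent despite losing most of its casein and elastin activity. Your laboratory controls can pass while this happens.

Grow replicates identically and adjust the filtrates to the same harvest OD600 equivalent. Test 30 µL on a 6 mm disk on skim milk agar for 16 hours at 37°C. Test the same filtrate with Elastin-Congo Red, reading the supernatant at 495 nm. Include medium blanks, heated filtrate and parent and mutant pairs from several backgrounds.

Convert both readings to relative activity using dilutions of wild-type filtrate, and put each cutoff between the proficient and deficient controls. Enter "intact" when both activities remain and "reduced" when both are low, regardless of any hide result. Retest mixed results and list them by substrate if they persist.

How often hide misleads in environmental strains is unknown. Running it alongside the other two assays will show whether it does in yours.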